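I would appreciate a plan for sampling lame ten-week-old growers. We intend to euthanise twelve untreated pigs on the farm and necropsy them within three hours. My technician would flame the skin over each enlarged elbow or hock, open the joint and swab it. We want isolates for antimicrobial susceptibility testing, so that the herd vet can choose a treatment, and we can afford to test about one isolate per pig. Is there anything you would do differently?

What catches my eye is that a flame is the only treatment the skin gets before the blade goes through it. With one susceptibility test per pig, you need to know which colony to pick, and a mixed plate makes that hard. In frozen and thawed piglets up to four weeks old, flaming alone yields mixed cultures about two thirds of the time. Preceding it with alcohol roughly halves the rate, leaving nearly a third mixed.

Your pigs are older and will be fresh, so your starting rate and your gain may both differ. I would still begin with that preparation and check it as you work.

1. Brush off loose dirt and disinfect the skin over the joint with 70% alcohol.
2. Put the alcohol at a safe distance, and flame the site for 2–4 seconds.
3. Make the incision with a sterile blade, and sample the synovial membrane with a sterile swab.
4. Write down what the joint looks like, and save some capsule in formalin.
5. Have the laboratory report purity and quantity of growth as well as species.
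6. Work out the percentage of mixed cultures after the first few pigs, if you can spread the necropsies over several days.

If that percentage stays high, culture the prepared skin just before the cut on the next animals. This tells you whether organisms are persisting on the surface. If they are not, I would first try aspirating joint fluid immediately after euthanasia, though its advantage is not established.

Be selective about what goes forward for testing. Lame piglets often yield bacteria from joints that look normal, so I would not accept growth alone as evidence of arthritis in your growers either. Staphylococcus hyicus in particular can be a real cause or an incidental finding. Have your technician add the alcohol before flaming, and spend your tests on moderate or profuse pure growth from joints with clear lesions.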